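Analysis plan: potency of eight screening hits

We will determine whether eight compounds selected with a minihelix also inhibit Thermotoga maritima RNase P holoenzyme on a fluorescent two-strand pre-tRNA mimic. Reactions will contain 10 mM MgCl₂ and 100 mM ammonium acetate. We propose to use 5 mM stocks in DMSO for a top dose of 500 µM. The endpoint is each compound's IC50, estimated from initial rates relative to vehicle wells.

The top dose brings 10% DMSO into an assay that, in practice, tolerates only about 2%. The enzyme's tolerance of 30% with a minihelix in high Mg²⁺ and salt does not carry over, and scaling to vehicle wells would score a suppressed reaction as fully active.

Before stocks are made, we will therefore run inhibitor-free triplicates with no solvent, 10% DMSO and 10% PEG 200. Because solvents can change fluorescence, each condition will have its own uncleaved and fully cleaved standards for converting signal to fraction cleaved. Provided the solvent-free reaction cleaves clearly, we will divide each initial rate by its rate. This ratio will measure solvent inhibition and will not be used to infer a mechanism.

PEG 200 has served for dose curves with this mimic, but without a direct rate comparison, which is why it has its own arm.

DMSO will be retained if it preserves the rate. If it reproducibly slows cleavage, we will fit IC50 values in 10% PEG 200, with a solvent-free control alongside, provided activity holds and the compounds dissolve. Otherwise, we will titrate DMSO down and concentrate the stocks.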